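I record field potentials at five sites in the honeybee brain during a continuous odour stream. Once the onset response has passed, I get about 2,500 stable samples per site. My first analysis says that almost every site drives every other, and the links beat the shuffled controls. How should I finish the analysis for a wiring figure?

Check that density before drawing anything. If you used a linear measure such as Granger causality or partial directed coherence (PDC), a handful of nonlinear connections could have generated false links all over the brain. Those links can beat phase-shuffled controls.

Reanalyse the traces with partial mutual information on mixed embedding (PMIME), allowing lags that span all plausible delays. It repeatedly picks the past value adding most information about a site's future, stopping when the gain is insignificant. Other sites whose values are picked count as drivers.

If that network is much sparser and substantially different, doubt your whole original diagram, since deleting a few edges will not repair it. Favour PMIME for broadband nonlinear coupling. Odours can evoke oscillations, though, and PMIME can fail when coupling is restricted to a band. Linear coupling of that kind favours PDC, while nonlinear coupling of that kind must stay unresolved.

Real networks can be dense, and groups differ on how general this problem is. Simulate known linear, quadratic and band-limited circuits resembling your traces, about 100 times each, and see which measure recovers them without inventing edges.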